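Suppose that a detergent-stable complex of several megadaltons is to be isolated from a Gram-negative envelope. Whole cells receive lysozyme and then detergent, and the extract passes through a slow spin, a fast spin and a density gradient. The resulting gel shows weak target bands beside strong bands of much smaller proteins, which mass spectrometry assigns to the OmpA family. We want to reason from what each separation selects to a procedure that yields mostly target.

The abundant proteins are too small to pellet efficiently alone, and they share a peptidoglycan-binding domain. Those two clues lead to the procedure.

A centrifuge acts on whole particles. A small protein bound with many others to a piece of wall therefore sediments as something large. If lysozyme has poor access in intact cells, it can open the wall yet leave pieces that escape the slow spin and pellet in the fast one. If their density resembles the target's, they also share its band, however often the gradient is repeated.

We must therefore make the contaminant smaller while the target stays large. Lysozyme can do this once detergent has exposed the wall and pelleting has concentrated it. A further spin then exploits the new difference in size.

1. To expose the wall, hold washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% dodecyl maltoside (DDM), nuclease and protease inhibitors.
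2. To concentrate it, clarify (10,000 × g, 25 minutes, 4 °C) and pellet the supernatant (140,000 × g, 40 minutes, 12 °C).
3. To cut the tethers, incubate the resuspended pellet for 15 minutes at 37 °C in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme.
4. To shed the freed proteins, repeat the fast spin and keep the pellet.
5. To separate what remains, resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, add CsCl to 30% (w/v), and run a small swinging-bucket rotor at 215,000 × g for 17 hours.
6. To remove CsCl, dilute fractions in buffer with 500 mM NaCl and 0.5% DDM, pellet and resuspend.

The argument predicts that target subunits will now dominate, which gels, negative staining and mass spectrometry can check. The fragments themselves are inferred, and experience is confined to one species, so test early against late digestion on a split sample.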